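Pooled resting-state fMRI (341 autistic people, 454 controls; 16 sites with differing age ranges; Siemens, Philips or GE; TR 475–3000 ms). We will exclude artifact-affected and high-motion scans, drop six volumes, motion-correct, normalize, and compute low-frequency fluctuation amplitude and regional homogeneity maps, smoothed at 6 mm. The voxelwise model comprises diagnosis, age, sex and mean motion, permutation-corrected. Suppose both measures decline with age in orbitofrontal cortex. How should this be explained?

My first thought is cortical maturation, but I notice that sites differ in age range and the model has no site term. Any scanner difference that tracks a site's mean age can therefore enter the age slope.

How do the sizes compare? I would roughly expect real age effects of ten or twenty percent across the sampled range. Raw fluctuation amplitude inherits arbitrary scanner units, which can differ severalfold. Scaling by the global mean removes that, but leaves regional differences. The Nyquist frequency runs from about 1.05 Hz to 0.17 Hz across these TRs, so a 0.01–0.08 Hz band captures roughly 7% to 42% of white noise power, with different cardiac and respiratory aliasing. Homogeneity depends on that noise and on native voxel size, which later smoothing cannot equalise.

Orbitofrontal cortex is especially vulnerable because it borders the sinuses. Echo time, slice thickness and phase encoding can change its signal by tens of percent, rivalling or exceeding the biology. Both measures use the same time series, so their agreement gives me little reassurance, and permutation correction does not remove confounding.

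I would not explain this decline as maturation or ageing yet. Site differences could readily produce it, although only a within-site test can settle their share. I would add site as a fixed effect, permute within sites, inspect orbitofrontal coverage and compare slopes at sites with wide age ranges. A decline that recurs within sites supports a real age association, while one that vanishes points to acquisition differences.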